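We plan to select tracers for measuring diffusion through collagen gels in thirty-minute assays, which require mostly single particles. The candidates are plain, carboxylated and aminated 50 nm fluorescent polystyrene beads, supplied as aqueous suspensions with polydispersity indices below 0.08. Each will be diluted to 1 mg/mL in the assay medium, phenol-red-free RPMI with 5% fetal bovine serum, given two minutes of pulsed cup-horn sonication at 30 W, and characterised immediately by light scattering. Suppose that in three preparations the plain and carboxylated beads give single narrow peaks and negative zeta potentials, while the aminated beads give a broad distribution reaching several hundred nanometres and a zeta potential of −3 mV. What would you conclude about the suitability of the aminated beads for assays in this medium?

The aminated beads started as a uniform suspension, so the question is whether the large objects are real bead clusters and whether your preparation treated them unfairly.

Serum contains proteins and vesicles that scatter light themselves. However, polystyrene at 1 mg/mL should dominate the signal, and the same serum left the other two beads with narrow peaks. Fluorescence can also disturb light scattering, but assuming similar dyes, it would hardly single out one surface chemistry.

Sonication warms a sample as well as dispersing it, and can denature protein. Do I have any evidence that it is harmless to the aminated beads? The narrow peaks show only that it suits the other two surfaces. Salt and adsorbed serum protein might be causing the clusters, but a zeta potential of −3 mV does not prove that, since a protein coat can keep almost neutral particles apart. And although your assay requires the medium, it does not require sonicating a stock that arrived well dispersed.

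So there is a real risk of rejecting the beads for damage done by an optional step. I cannot work out from these readings whether that happened. It is an empirical point about aminated polystyrene, with no settled mechanism, that sonicating it in serum-containing medium can create aggregates where gentle mixing initially leaves mostly single beads. A sample that skips the cup horn would reveal this.

My conclusion is that their suitability is still open, with sonication the leading suspect. Prepare the same dilution by vortexing alone and compare its size distribution with a sonicated portion. Check it once more after thirty minutes under assay conditions, and accept the beads if one narrow main peak remains. I moderately expect them to pass when made up just before use.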